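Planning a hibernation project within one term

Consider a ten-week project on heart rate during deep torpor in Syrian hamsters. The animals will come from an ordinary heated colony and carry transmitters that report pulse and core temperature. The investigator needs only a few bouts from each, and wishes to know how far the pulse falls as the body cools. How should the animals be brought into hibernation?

A hasty estimate would wrongly declare the project impossible, since cold and short days alone take about three months. Adding stepped food restriction can shorten this to about one.

Where underfeeding is acceptable, pilot the full schedule. Maintain 5 °C and 8 hours of light daily. After three weeks, give hamsters weighing 115–135 g successive daily rations of 10, 5 and thereafter 3 g. Keep weight-matched controls freely fed to test whether food shortage, the probable trigger, is responsible. Set rescue criteria in advance, as failed arousal can be fatal. Proceed if animals both enter early and continue cycling.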